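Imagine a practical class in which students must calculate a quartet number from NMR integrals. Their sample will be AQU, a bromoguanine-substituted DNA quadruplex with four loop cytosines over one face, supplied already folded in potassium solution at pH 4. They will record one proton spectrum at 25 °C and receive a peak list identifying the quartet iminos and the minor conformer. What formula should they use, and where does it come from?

The sample is at pH 4, where all of AQU's quartet iminos are visible. Its cytosine-capped quartet broadens near pH 6 and drops out of the spectrum between roughly 6.5 and 8, so a neutral sample would need acidifying before it was counted. This one is already where that titration would end, and a single spectrum serves.

In a quantitative spectrum, area is proportional to the number of protons producing it. Let the AQU concentration be c and the instrument's response be k. One proton then gives a = kc. Each quartet contains four guanine imino protons, so n quartets give A = 4nkc. Dividing cancels both unknowns and leaves n = A/(4a).

The cancellation works only when both areas belong to the same conformer, so students should use the peak list to exclude the minor one. They should take a from a resolved AQU imino and include in A the whole overlapping signal of the capped quartet. With A near 16a, they should write down four quartets.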